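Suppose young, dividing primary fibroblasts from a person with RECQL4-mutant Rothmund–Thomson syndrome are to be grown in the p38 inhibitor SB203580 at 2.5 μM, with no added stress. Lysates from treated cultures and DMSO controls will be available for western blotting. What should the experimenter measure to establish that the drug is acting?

Blot total MK2 and look for loss of its upper, activated band, which must be visible in the DMSO control. The reasoning follows the pathway. p38 phosphorylates MK2, slowing its migration, and MK2 phosphorylates HSP27. Inhibition ought to reduce both signals, but in these cells the MK2 band disappears while phospho-HSP27 holds steady. HSP27 alone therefore makes a working drug look ineffective. Whether another route or leftover p38 activity sustains it is unsettled, so band loss demonstrates action without proving complete inhibition. If only the lower band remains, keep the dose unchanged.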